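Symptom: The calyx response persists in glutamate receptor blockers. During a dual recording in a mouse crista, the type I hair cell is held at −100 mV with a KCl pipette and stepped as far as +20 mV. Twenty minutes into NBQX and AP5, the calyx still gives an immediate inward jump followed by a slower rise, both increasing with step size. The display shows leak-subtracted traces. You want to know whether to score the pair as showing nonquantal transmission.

Turn off leak subtraction and verify that the hair cell was still sealed during the drug sweeps. An unsealed KCl pipette can deliver K+ to the calyx by ionophoresis, reproducing both components regardless of blockers. Subtraction conceals the huge electrode current responsible.

Give the first three checks the most weight, and treat the numbers as guides.

1. Calculate holding voltage divided by holding current. At −100 mV, −8 nA gives 12.5 MΩ, far below the roughly 100 MΩ needed.
2. Examine ±10 mV steps from holding. Square currents without membrane capacity transients indicate seal loss.
3. Plot current against offset-corrected voltage. A cell shows nonlinear activation and tail currents, while a failed electrode gives a line through the origin. Judge the shape, because their conductances can be similar.
4. Compare the calyx's on and off jumps. Symmetry suggests artifact. Genuine responses build gradually, drop abruptly, and then decay.
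5. Step the calyx by +10 mV. A slow time constant within about 10% of the evoked one also suggests artifact.

Score the pair only from blocks with an intact hair cell. If none were recorded in blockers, repeat with a new pair.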